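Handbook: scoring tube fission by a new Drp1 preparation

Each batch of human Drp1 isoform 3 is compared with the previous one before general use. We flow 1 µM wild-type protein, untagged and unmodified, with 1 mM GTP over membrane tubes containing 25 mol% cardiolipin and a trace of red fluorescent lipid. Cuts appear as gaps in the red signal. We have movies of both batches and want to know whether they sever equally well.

1. Check what fluoresces. Dyes or GFP can disable Drp1 while admixed unlabeled protein does the cutting, so fluorescent Drp1 needs testing alone. Reports on such probes are mixed, so check any you later adopt. Here only lipid fluoresces, and ordinary scoring is right.
2. Count the fraction of tubes cut over equal times, since this directly reflects each batch's activity.
3. Compare at matched radii, because fission declines above 200 nm and fails above 250 nm.
4. Accept the batch if the fractions agree within replicate variation.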